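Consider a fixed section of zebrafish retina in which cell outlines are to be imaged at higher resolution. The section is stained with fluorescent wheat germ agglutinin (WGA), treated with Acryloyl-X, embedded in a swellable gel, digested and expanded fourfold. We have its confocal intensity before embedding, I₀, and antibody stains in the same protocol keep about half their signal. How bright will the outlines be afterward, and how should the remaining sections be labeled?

Only anchored label survives washing, and expansion dilutes it, so I = I₀R/E³ for retained fraction R and linear expansion E. Acryloyl-X anchors through lysines, which WGA largely lacks. Thus R is small, and neither I₀ nor antibody retention predicts I.

To bypass R, give the pattern its own anchors. Stain with biotinylated WGA, wash, and bind acrylamide-modified streptavidin, which will copolymerize. Then anchor, gel, digest, wash, add a biotin-coupled fluorophore, wash again and expand.

Evidence for this loss is qualitative and varies between laboratories, so expand a directly labeled section alongside to check.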